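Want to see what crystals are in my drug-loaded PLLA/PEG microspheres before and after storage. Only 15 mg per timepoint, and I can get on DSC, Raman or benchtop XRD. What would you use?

I'd use XRD, since it can distinguish crystalline PLLA, PEG and drug polymorphs without consuming your sample. Spread the unground spheres on a zero-background holder and scan about 5 to 40° 2θ for an hour. With copper radiation, PLLA appears near 16.7 and 19°, and PEG near 19 and 23°. Compare against pure drug and blank spheres.

Then recover the powder and use 3 to 5 mg for a first-heat DSC scan at 10 °C/min. Drug can dissolve in molten PEG, so a missing melting peak doesn't prove it was amorphous.

Raman microscopy at low power is better if drug loading is only a few percent or you suspect surface crystals, which benchtop XRD may miss. Measure time zero promptly, as PEG can crystallise within days.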